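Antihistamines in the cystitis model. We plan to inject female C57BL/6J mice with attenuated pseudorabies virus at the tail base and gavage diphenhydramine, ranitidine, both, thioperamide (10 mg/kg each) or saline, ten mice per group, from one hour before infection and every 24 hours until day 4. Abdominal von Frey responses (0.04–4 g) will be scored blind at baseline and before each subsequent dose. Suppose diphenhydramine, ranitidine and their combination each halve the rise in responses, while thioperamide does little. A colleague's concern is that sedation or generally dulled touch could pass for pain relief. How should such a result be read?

Diphenhydramine enters the brain and can sedate, so I have to ask whether enough would remain at testing to halve the rise in responses. Each test comes just before the next dose, about 24 hours after the last. Its half-life in mice is roughly an hour or two, so little should remain and daily doses should not accumulate. Ranitidine is also cleared quickly, enters the brain poorly and is essentially non-sedating, yet it gives the same effect. Sedation fits that pattern badly.

Could touch be dulled generally? Diphenhydramine can act as a local anaesthetic, but that needs tissue concentrations far above those left a day after 10 mg/kg by mouth, and it would not explain ranitidine. Hind-paw thresholds would be an easy confirmation, though the interpretation does not hinge on them.

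I would read the result as a real reduction in pelvic hypersensitivity, consistent with H1 and H2 receptors contributing to its development. The lack of extra benefit from the combination suggests a shared pathway or a remaining component independent of these receptors. Thioperamide gives no support for an H3 or H4 role at this dose and schedule. The experiment does not show where the drugs act or whether bladder inflammation falls.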